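Does an unchanged reading prove that a stimulus has no effect? Maltose-binding protein clamps shut on maltose, a movement that fluorescent labels can report. Yet protein harvested from mammalian cells may not move at all, because it is already closed, probably on something acquired in those cells. In general, a comparison misses any response that the reference has also made.

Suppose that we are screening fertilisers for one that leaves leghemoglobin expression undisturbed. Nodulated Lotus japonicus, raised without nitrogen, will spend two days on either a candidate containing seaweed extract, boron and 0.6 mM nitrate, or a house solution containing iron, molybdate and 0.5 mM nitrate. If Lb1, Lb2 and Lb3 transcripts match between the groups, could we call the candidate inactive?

The benchmark shares a potentially active ingredient with the product being judged. Equal readings could therefore mean that both act, as easily as that neither does.

- The house solution matches the mammalian cells, as the unnoticed supplier.
- The control nodules match the protein that is already closed.
- The candidate matches the added maltose, which appears to do nothing.

We could thus approve a fertiliser that represses all three genes. The match is incomplete, because these nodules can still respond to higher doses, and restoring their baseline takes only a change of recipe for the next batch.

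The result would show only that the two feeds act alike. Two days of 0.5 mM nitrate reduces these transcripts by between about one-third and three-fifths, despite being acceptable for nodulation. Keep a control group on nitrogen-free solution from inoculation through harvest at four weeks. Apply the house solution and the candidate as separate treatments for the final two days, and judge both, gene by gene, against the nitrate-free plants.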